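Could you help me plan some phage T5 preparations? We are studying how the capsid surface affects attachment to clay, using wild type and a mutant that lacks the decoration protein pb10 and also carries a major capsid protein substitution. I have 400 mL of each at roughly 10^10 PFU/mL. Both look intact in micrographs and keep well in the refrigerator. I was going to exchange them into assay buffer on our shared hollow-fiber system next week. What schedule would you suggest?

A plaque count measures particles that can still infect, whereas a membrane retains particles whether they can or not. In T4, lacking both the decoration protein Hoc and the vertex protein gp24 can make pumped filtration damaging, although Hoc otherwise seems to matter little for stability. That evidence is limited and may not extend to T5, but your mutant also combines two head changes, and neither storage nor microscopy tests flow tolerance.

1. Start by calculating the titer your clay assay needs. If dilution is acceptable, exchange both strains by gravity size exclusion and collect the void-volume peaks.
2. If you need the cartridge, try small portions of both at your planned pressure, flow and number of passes. Keep unpumped portions in assay buffer equally long.
3. Plate the controls, input, exchanged material, concentrate, permeate and rinse in replicate that day.
4. Compute recovery as (titer × volume) out divided by (titer × volume) in. Suspect mechanical damage if the mutant loses more than leakage, holdup and control decay explain.
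5. Process the remainder only after repeated runs supply enough, and retiter before adding clay.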